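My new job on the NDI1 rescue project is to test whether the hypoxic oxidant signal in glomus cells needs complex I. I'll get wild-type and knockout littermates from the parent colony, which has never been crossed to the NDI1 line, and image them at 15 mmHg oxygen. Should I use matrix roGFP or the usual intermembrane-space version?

Genetic background would be the stock concern, but these are littermates. I hesitate more over the word "rescue", because a stand-in enzyme can revive a signal while shifting its birthplace. Matrix-facing NDI1 flips the hypoxic fall in matrix oxidants to a rise, probably through electron leakage, while the intermembrane response looks normal. Interpreting that requires a matrix probe.

But the enzyme has to be present, and my mice can't have inherited it. In their cells matrix oxidants fall with or without complex I, so that probe wouldn't answer my question. I'll use the usual intermembrane version and follow F400/F484 through hypoxia and recovery, expecting a rise in wild type and little change in the knockout.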